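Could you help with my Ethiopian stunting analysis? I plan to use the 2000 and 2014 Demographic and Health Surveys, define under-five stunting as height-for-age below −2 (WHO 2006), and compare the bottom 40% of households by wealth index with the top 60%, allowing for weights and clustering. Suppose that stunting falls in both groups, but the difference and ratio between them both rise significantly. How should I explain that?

When stunting falls in both groups, the ratio can rise merely because equal percentage-point declines are proportionally larger in the group that started lower. That cannot be the whole explanation here, since the difference also widens. As an illustration, falls from 60% to 48% among poorer children and from 54% to 34% among richer children raise the gap from 6 to 14 points and the ratio from 1.11 to 1.41.

One concern is that the wealth index ranks households within each survey, so the bottom 40% need not have the same living standards in both years. This would undermine a claim about fixed poverty levels, but the comparison concerns relative position, which the index suits. Another is that the 2000 survey originally used the older NCHS growth reference. Mixing references could shift prevalence by several points, but applying WHO 2006 to both surveys removes that problem.

The result should be explained as real but unequal progress: stunting declined in both groups, but faster among the better-off 60%, so both absolute and relative inequality increased. Poorer children improved while falling further behind. Unequal gains in diet, sanitation, maternal education or health care are plausible causes, although this comparison alone cannot identify which were responsible.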